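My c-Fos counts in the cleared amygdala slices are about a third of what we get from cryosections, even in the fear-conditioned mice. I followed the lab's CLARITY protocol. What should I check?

My best bet is that antibody isn't labeling the middle of your slices, because of too little antibody or staining time, retained SDS or overclearing. Check this first by plotting c-Fos counts against depth in your existing stacks, alongside a nuclear stain if you have one. Normal counts near both faces with a trough between them indicate a staining problem. If both channels fade away from the objective, suspect optics, and flip the slice to confirm. Uniformly low counts suggest antigen loss or your analysis.

For a dim core, wash out SDS for at least a day in several changes of warm PBS with 0.1% Triton. For 500 µm slices, allow about three days per antibody with rocking. If the core stays dim, double the primary concentration and refresh it midway. Check your clearing time too, since at this thickness more than about two days in 200 mM SDS at 37°C can make labeling shallower, probably by damaging epitopes. That may not hold for your protocol, so clear spare slices for 1, 2 and 3 days alongside your usual time, then stain them together. Choose the shortest time that labels the center, even if the tissue is cloudy, because index matching supplies much of the final transparency.

For uniformly weak staining, shorter clearing may also help, since epitope loss erases faint nuclei first. Use the same antibody lot as for your cryosections, and keep fixation consistent, typically overnight in 4% PFA. For optical fading, equilibrate overnight in fresh matching medium, use a suitable objective and increase laser power with depth.

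Also make sure the counts are comparable. Hydrogel tissue swells, and 1.4-fold linear expansion alone cuts cells per volume to about a third. Compare the fraction of nuclei that are c-Fos positive in the same subregion, use z steps of 2 to 3 µm, and check automated counts by hand. Thin sections also overcount split nuclei unless corrected.

If these changes don't help, iDISCO+ is well established for c-Fos, or you can stay with cryosections. Avoid comparing groups with the present counts, since the losses may differ between slices.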